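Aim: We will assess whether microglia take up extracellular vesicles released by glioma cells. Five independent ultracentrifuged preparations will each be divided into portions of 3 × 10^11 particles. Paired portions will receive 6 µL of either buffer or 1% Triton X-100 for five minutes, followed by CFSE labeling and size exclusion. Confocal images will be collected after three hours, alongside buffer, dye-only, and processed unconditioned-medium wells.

Control qualification: The Triton arm will not be presumed blank. It may retain nearly all the signal even when other controls are low, because unlysed vesicles and protein aggregates can both be labeled and elute early. Paired eluates will therefore undergo particle counting, fluorescence measurement, and electron microscopy. Persistent bilayers will indicate incomplete lysis, while fluorescent particles without bilayers will trigger gradient purification.

The planned treatment supplies only about two detergent molecules per lipid, estimated as 10^11 × 6 / (3 × 10^11). Larger volumes and longer exposures will be piloted and checked in the same way, since their benefit is unproven.

Quantification: Wells will receive equal eluate volumes, and serial dilutions will confirm that losses are detectable. We will measure area above a blank-derived threshold, excluding large autofluorescent debris. The endpoint is 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across preparations.

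Interpretation: Low values will support a detergent-sensitive source. High values will be reported as cell-associated CFSE-labeled material, without concluding that vesicle uptake is absent.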